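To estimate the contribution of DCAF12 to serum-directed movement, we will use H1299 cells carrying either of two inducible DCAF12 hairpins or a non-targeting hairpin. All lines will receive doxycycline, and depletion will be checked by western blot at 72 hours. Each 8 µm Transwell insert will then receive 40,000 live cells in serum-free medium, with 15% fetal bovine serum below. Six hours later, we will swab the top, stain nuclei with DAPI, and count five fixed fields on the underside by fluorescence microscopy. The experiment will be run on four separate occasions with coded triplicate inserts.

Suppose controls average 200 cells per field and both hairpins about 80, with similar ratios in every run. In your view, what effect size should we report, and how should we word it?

The knockdown-to-control ratio is 80/200, or 0.40. Could slower division or cell death explain that? With a doubling time of roughly a day, even complete arrest would lower counts by only about 15% over six hours. Equal numbers of live cells are loaded, so death would have to remove over half of them within those hours, which is implausible for cells still viable after three days of induction. Agreement between two hairpins, against a doxycycline-treated control, supports a specific effect on movement.

Calculate a confidence interval for each hairpin from the four independent runs, and report: “DCAF12 depletion reduced serum-directed Transwell migration of H1299 cells by approximately 60% relative to the non-targeting control.”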